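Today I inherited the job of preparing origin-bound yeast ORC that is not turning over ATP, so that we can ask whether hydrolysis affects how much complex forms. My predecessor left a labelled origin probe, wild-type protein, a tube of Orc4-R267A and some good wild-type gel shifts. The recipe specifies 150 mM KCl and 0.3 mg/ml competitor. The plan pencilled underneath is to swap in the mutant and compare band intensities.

That much salt and competitor makes this a stringent gel shift. R267A looks normal in milder footprinting, but here I expect it to lack the roughly sevenfold boost that ATP gives wild type. Its faint band would falsely suggest that binding needs hydrolysis.

I will make the complex from wild type and ATPγS, which should preserve binding. To confirm this, I will run both proteins below saturation with ATP, ATPγS and no nucleotide, comparing shifted/(shifted + free). A mutant defect that wild type with ATPγS does not share cannot be assigned to hydrolysis.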